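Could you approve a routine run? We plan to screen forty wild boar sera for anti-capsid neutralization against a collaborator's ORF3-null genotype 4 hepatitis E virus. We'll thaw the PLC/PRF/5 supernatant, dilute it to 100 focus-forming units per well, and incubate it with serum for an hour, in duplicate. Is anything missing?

Nothing yet shows that your reagent can touch its target. An intervening layer makes a real interaction look weak or absent. RNA probes, for instance, stain deep flatworm cells poorly until a clearing solution is applied, possibly because it removes lipids.

Your layer would be host membrane over the capsid, which would make positive boars look negative. Deleting ORF3 doesn't guarantee its absence, since PLC/PRF/5 cells release the genotype 3c mutant abundantly and still enveloped. I suspect the same of yours.

Run a pilot first. Give one aliquot 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at 50 kDa, and retitrate. Compare it with mock-treated virus using known positive and negative sera. If treatment reveals neutralization, use stripped stock for all forty.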